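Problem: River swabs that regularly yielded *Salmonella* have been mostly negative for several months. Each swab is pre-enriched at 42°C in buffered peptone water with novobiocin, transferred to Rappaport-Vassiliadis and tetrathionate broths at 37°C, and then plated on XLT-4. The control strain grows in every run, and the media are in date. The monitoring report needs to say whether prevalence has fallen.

Both broths can fail for months while the pre-enrichment holds culturable *Salmonella*. Stress from the water is an untested explanation, and healthy controls cannot reveal losses of stressed cells.

At BSL-2, streak every pre-enrichment directly onto XLT-4 when you inoculate the broths. Incubate at 37°C, read at 24 and 48 hours, and confirm suspect colonies by agglutination or PCR. Count a confirmed isolate from any route as positive, and report "not detected" only when all three fail. Before claiming a decline, check whether it persists across months tested by all three routes.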